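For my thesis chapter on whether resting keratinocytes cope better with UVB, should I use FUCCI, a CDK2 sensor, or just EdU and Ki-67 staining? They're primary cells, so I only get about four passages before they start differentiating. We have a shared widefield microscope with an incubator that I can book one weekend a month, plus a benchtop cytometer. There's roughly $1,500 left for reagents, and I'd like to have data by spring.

I'd use EdU and Ki-67. Introducing and validating either reporter would consume much of your four passages and budget, and one weekend a month leaves little room for failed movies.

Freeze plenty of early vials, then compare cycling cultures with ones rested by 24 to 48 hours of growth factor withdrawal in low-calcium medium. Avoid confluence, which promotes differentiation. Confirm rest in sister wells with Ki-67 and a two-hour, 10 µM EdU pulse, and check that the cells restart on refeeding without gaining much K10 or involucrin. Keep EdU out of the survival wells, since it can itself cause damage, and define your groups before UVB, which causes arrest.

That arrest might also protect the cycling group and narrow the gap, so stain sister wells again at 24 and 48 hours. If many have left the cycle, equal survival means that starting state doesn't predict the outcome, but leaves open whether resting protects.

Irradiate at matched density in PBS with the lid off, piloting roughly 10 to 100 mJ/cm² measured with a UVB meter. Return both groups to the same medium, count live and dead cells on the cytometer at 24 and 48 hours, including floaters, and score colonies at 10 to 14 days. Normalize each to its own sham, and aim for three donors. An EdU kit, antibodies and a viability dye should fit your budget, but price the medium first.

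If you later need to follow spontaneously resting cells, or those that stop cycling after UVB, choose the CDK2 sensor in N/TERT keratinocytes, because standard FUCCI doesn't cleanly separate G0 from G1.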